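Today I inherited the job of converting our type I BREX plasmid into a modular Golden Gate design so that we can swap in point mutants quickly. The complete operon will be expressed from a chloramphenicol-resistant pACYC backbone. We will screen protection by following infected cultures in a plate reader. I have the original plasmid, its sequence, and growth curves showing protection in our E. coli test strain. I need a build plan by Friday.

Changing the joining chemistry doesn't change what the first cell receives, which is a whole, expressed defence system. If that harms our usual cloning strain, I may recover only broken copies. A culture collapsing in the reader would then tell me nothing about my mutation. The recipient therefore matters most.

First, I'll resequence the original plasmid from the test strain to confirm that it stays intact as well as protective. If it doesn't, I'll introduce a wild-type assembly into several strains and choose by the share of intact, active clones, putting competence second.

Second, I'll make and verify each mutation in a plasmid holding just that gene. Ordinary cloning cells are fine for parts that are harmless alone.

Third, I'll amplify and gel-purify the remaining modules, then assemble them with each mutant part. One extra reaction gets the unmodified part.

Fourth, I'll transform every reaction directly into the confirmed host, allow recovery, and select on 25 µg/mL chloramphenicol. There will be no intermediate strain.

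Fifth, I'll sequence entire plasmids from several colonies each, since junction checks miss distant damage. Verified stocks stay in the same host.

Sixth, I'll run the mutants with wild-type, empty-vector and target-gene deletion controls in at least three biological replicates. I'll back the curves with plaque assays, dividing the empty-vector titre by each test titre to get fold protection.

If different inactivating changes keep appearing, I'll switch hosts before picking another plate of colonies. Damage in both wild type and mutant points towards the strain. Damage only in a mutant points towards that mutation, and the same error every time sends me back to my template or primers.

The support for all this is qualitative and narrow, and the mechanism is unproven. I can't assume that cooler growth would rescue a poor host, so the wild-type reaction is my check.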